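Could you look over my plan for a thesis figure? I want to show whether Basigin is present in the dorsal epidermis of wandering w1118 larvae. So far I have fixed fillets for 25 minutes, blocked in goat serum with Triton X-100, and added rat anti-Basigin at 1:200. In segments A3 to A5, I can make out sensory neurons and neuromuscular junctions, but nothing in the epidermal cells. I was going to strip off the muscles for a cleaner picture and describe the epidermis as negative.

Hold off on that description, because fixing first can hide epidermal Basigin while leaving neurons and junctions visible. Neither structure validates your negative, and muscle removal has not been shown to help. The essential change is to put the antibody on before the fixative.

Cover fresh, living fillets with a 1:100 dilution in saline without detergent for 15 minutes. After three PBS rinses of 3 minutes apiece, immediately fix for 18 minutes in 4% paraformaldehyde on a gentle shaker. Do all of this at room temperature.

Replace Triton with Tween-20 in every later wash, block and antibody solution, as this antibody reportedly requires. Try 0.3%, but do not expect Tween to work without the change in order. Counterstain for HRP and Coracle, add secondaries, wash and mount.

For the figure, include fixed-first and no-primary siblings imaged identically. Look for epidermal outlines and some labeled dendrite stretches that coincide with Coracle. Support for this approach is qualitative, and antibodies can cluster live surface proteins, so add a Basigin GFP trap as independent confirmation.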